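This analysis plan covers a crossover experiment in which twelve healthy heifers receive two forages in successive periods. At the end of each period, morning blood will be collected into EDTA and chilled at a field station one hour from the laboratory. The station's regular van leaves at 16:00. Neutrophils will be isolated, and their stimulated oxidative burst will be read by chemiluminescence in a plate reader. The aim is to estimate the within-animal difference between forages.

Isolation will start within three hours of the first bleed in both periods, using a dedicated courier instead of the afternoon van. Allowing 60 minutes for travel, 20 for packing and handover, and 25 as a margin leaves 75 minutes for bleeding.

Refrigerated neutrophils become apoptotic and lose burst activity over a working day, and switching to ACD would not prevent this. The damage precedes measurement, so it affects a plate reader as much as a cytometer. Wells with equal cell counts could contain unequal numbers of functional cells, and the crossover cannot be assumed to cancel that.

Each tube's delay will be recorded and balanced across forages and periods. An aliquot will be stained with a granulocyte marker, annexin V and propidium iodide, with viability defined as double-negative neutrophils over all neutrophils. Medium glucose will be fixed and reported.

Because the limit rests on sparse evidence, paired tubes will first be processed immediately and at the longest planned delay, counting preparations that reach 80% viability. The final model will include forage, period and animal, and burst will be plotted against delay.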